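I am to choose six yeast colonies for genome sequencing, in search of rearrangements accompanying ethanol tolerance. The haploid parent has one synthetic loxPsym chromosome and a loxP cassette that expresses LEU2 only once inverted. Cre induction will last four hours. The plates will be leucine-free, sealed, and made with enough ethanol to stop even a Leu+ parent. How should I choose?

The obvious fear is a challenge too mild to exclude the parent, but this dose stops it even when it can make leucine.

I do notice that colonies must grow after a harmful process, which usually gives cells that escaped it an edge. On ethanol alone, that probably helps explain why most colonies can be unrearranged despite a blank uninduced control. For this to spoil my picks, though, cells untouched by Cre must be able to form colonies. On these plates they can't, because their cassette is uninverted and they have no leucine.

So growth here already demands an inherited trace of Cre activity, which strongly enriches for rearrangements. It doesn't guarantee them, but the planned sequencing will show what each clone carries. I'll pick six well-separated colonies at random, streak them out and submit their DNA as usual.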